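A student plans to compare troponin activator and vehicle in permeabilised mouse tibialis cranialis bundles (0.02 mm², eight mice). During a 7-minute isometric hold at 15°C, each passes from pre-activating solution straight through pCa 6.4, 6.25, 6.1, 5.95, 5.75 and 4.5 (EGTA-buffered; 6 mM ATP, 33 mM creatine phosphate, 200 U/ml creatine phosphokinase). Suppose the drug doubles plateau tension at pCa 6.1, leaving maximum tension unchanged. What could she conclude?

Permeabilisation lets the EGTA-buffered bath set calcium at the myofilaments directly, so plateau tension reflects their response independently of excitation and calcium release.

Stepping upwards without relaxation could in principle let early contractions affect later ones. However, these bundles are only about 160 µm across, cool and well supplied with regenerated ATP, so little fatigue is expected in seven minutes. Only two weaker activations precede pCa 6.1, and the step most likely to cause damage comes last. Both treatments share the sequence, and any extra rundown from stronger contractions with the drug should lower the final maximum, which is unchanged. The order therefore cannot plausibly explain a doubling.

Provided the effect is consistent across the eight mice, she can conclude that the drug increases myofilament calcium sensitivity, giving more tension at submaximal calcium without raising maximum force. Fitting Hill curves to tension normalised to pCa 4.5, with mouse as the unit of replication, should show a higher pCa50 and quantify the shift towards lower calcium concentrations.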